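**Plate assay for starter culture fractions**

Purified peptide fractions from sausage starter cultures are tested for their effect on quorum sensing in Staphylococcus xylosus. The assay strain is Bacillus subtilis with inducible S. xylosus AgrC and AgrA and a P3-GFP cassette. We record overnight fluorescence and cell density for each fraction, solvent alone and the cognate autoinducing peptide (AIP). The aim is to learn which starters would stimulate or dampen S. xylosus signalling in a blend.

A response measured in B. subtilis can differ in both sign and size from the response in the receptor's own species. Natural AIPs that inhibit natively can give half or more of the cognate response when added alone. The evidence is limited and comes from other staphylococci, so check this receptor as follows.

1. Determine blank-corrected fluorescence per OD600 (F) without inducer, with inducer and solvent, and with inducer and saturating cognate AIP. AgrA has activity without peptide, which may leave only a twofold working range.
2. If the solvent wells are bright, examine an AgrA-only strain to locate the background, then adjust the inducer. Recheck growth and inhibitor responses, since both may shift.
3. Express each fraction as (F_fraction − F_solvent)/(F_cognate − F_solvent). Retain negative values, which may indicate inverse agonism.
4. Mix every fraction, especially the bright ones, with cognate AIP across a dilution series. One that stimulates alone but suppresses the mixture behaves as a partial agonist and might inhibit natively.
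5. Verify important effects in an S. xylosus reporter before choosing a blend, because competition in B. subtilis still describes only that host.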